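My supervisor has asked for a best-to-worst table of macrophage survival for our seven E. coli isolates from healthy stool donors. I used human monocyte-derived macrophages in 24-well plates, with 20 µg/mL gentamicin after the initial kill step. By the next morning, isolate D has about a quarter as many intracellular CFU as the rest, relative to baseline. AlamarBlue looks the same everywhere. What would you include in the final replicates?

Lysate counts record only the bacteria that are both alive and still inside. D could be low because it keeps slipping out into gentamicin, which can happen without any visible change in AlamarBlue.

I would include a direct measurement of that exit. Keep your baseline wells (L0). Two hours ahead of each harvest, give the other wells at least two washes, plate the last to check it is clean, and refeed without antibiotic. Then count colonies from the full supernatant (S) and from the cells beneath it (L).

Pilot the timing first for all seven isolates. Hold their macrophage-free supernatants at 37 °C and plate every 20 minutes, as absorbance can hide early doubling. If colonies increase before two hours, use a shorter window that still yields countable release.

Arrange your table by L/L0, adding columns for release, S/(S+L), and viable recovery, (S+L)/L0. Sample several windows, since each misses previous losses. If D releases little throughout, clearance is a reasonable reading. If it releases heavily, describe it as poorly retained, with survival undetermined.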